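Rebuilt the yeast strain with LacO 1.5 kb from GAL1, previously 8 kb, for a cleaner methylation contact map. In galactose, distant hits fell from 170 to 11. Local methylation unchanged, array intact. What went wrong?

My best bet is that the array is now too close to where active GAL1 attaches to the nuclear pore. An array beside the anchor probably explores less space, so it marks fewer distant partners while local methylation stays strong. Check its distance to the nearest Mlp1 peak in galactose, and whether your 11 hits rank high among the old 170. If so, they may be GAL1's closest partners.

I'd also rule out three other causes:

- The insertion may have damaged the GAL cluster. Check the coordinates first, because 1.5 kb upstream of GAL1 falls inside GAL10, whose loss makes galactose toxic. Compare growth on galactose and GAL1, GAL10 and GAL7 RNA in both strains. If these are impaired, move the array.

- The LacI-bound array may interfere with positioning even if transcription is normal. Score peripheral localization with LacI-GFP and an envelope marker in glucose and galactose. If only the old strain relocates, move the array outward, or shorten it at some cost in signal.

- The new clone or experiment may be at fault. Test two independent transformants and check growth on glycerol, since petites can induce poorly in galactose. Also compare libraries at equal depth, because saturated local methylation can hide lower sensitivity. If the old hits are still enriched just below threshold, add depth or replicates.

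I'd do the growth tests and RT-qPCR before sequencing again. For a broad map, return to your 8 kb strain, where a matched no-array control in galactose and three replicates should clean up the map and show how many of the original 170 hold up.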